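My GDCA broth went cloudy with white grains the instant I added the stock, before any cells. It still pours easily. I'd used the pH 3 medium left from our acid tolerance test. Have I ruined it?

You probably haven't destroyed the GDCA, but that batch is no good for the assay as it stands. At pH 3, glycodeoxycholate converts to its poorly soluble acid form and precipitates immediately, which accounts for the white grains. The dissolved concentration is now unknown, and the particles would spoil OD readings. Your stock should be fine if it is still clear and nothing was carried back into it.

Remaking it is the quickest reliable fix:

1. Start with fresh medium at pH 6.5 to 7, or whatever your bile protocol specifies, and check the pH before adding the bile salt.
2. Add filter-sterilised sodium GDCA stock with mixing once the medium has cooled. A 10% stock in water diluted 1 in 100 gives 0.1%, or about 2.1 mM.
3. Incubate an uninoculated portion alongside the cultures to confirm that it stays clear.

If GDCA is scarce, you can probably rescue this batch. Add 1 M NaOH dropwise with stirring to about pH 7, warm to 37°C and allow half an hour or so for the grains to dissolve. Adjust to your working pH and filter-sterilise only once it is completely clear, because filtering earlier removes the GDCA. Neutralising adds salt, so make the bile-free control from the same pH 3 medium treated the same way. If it stays cloudy, discard it, especially if the acid test medium contained pepsin or other additions.

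Cloudiness or even gelling can return during growth if your organism produces acid. Adding 100 mM MES at pH 6.5 or MOPS at pH 7 to all conditions helps, and it is worth checking the final pH.

If you actually want acid and bile stress together, taurodeoxycholate stays soluble at much lower pH. To mimic gut transit, expose the cells to pH 3 first, then spin them down and resuspend them in neutral GDCA broth.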